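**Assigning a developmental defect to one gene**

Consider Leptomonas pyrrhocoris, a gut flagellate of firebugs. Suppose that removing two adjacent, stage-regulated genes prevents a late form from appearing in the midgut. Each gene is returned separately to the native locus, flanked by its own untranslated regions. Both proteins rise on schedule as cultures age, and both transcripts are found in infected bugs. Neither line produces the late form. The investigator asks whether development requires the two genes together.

Concluding that neither gene suffices would assume that each protein was present in the bug. Trypanosomatids control expression mainly after transcription, and a construct that behaves normally in a flask can make RNA but no detectable protein in an insect. The evidence for this is qualitative and confined to one Leishmania locus, so each construct needs its own check.

Infect bugs in parallel with wild type, the deletion, both single-gene lines and a line carrying the intact locus. Preserve gene order and spacing, since a reassembled locus may not rescue. Dissect midguts during normal expression, including before the lines diverge if expression starts that early. Perform immunofluorescence with cultured add-back cells alongside at identical settings, taking background from gut-derived deletion cells. Assign stages by shape, then compare brightness, location and the proportion of positive cells within each stage.

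A gene is insufficient in this background when its protein matches the rescuing whole-locus line and development still fails. Missing protein in a normally positive stage implicates the construct. If that stage never appears, the absence may either explain or reflect the arrest. In both cases, sufficiency remains undecided.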